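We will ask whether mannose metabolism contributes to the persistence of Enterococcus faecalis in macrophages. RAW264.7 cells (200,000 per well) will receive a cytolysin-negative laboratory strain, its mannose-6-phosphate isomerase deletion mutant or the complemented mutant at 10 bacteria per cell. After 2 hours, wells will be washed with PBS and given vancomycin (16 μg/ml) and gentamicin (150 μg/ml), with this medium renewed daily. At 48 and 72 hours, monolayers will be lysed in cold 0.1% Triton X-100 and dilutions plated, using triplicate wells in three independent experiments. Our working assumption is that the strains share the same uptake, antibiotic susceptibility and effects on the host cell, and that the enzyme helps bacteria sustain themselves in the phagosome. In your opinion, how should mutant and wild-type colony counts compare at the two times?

On your assumptions, the mutant should give fewer colonies than wild type at both times, probably with a larger proportional gap at 72 hours. Complementation should restore counts towards wild type, although all three may decline.

With equal uptake, the strains start level, and a disadvantage in the phagosome accumulates over time. Unequal macrophage damage could mimic this by exposing bacteria to the antibiotics, but the mutant would have to kill more host cells than its parent. All three strains lack cytolysin, you assume equal host effects, and losing a sugar isomerase gives little reason to doubt that. Lower counts would therefore indicate poorer intracellular persistence.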